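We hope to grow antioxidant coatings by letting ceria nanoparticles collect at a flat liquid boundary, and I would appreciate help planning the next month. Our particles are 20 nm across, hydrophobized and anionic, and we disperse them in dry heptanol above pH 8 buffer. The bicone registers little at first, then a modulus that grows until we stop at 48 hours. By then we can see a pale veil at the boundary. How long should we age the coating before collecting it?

First establish whether the veil is attached. Heptanol takes up water, which may aggregate ceria and drop it onto an interface that electrostatically repels it. The accumulating bed would raise your modulus. I am extrapolating from indirect silica/octanol evidence, so spend the first week testing this.

Give priority to four standing dispersions: dry, partly wet, saturated, and dry over buffer. Reproduce your cell's material and oil depth, and measure haze and supernatant ceria across 48 hours. The deposit amounts to about ΔcH/(0.6ρd) monolayers, where Δc is mass lost per volume, H is oil depth, and ρ and d are particle density and diameter.

Should water hasten settling, keep the heptanol dry initially and disregard moduli after appreciable deposition begins. Switching to presaturated solvent is no remedy, because it could destabilize the ceria from the outset.

Next, look for reduced pendant drop tension relative to particle-free heptanol at several pH values, excluding impurities and ideally using cationic ceria as a positive control. If your particles leave tension unchanged, the veil and continuing rise probably reflect sediment, which aging would only thicken.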